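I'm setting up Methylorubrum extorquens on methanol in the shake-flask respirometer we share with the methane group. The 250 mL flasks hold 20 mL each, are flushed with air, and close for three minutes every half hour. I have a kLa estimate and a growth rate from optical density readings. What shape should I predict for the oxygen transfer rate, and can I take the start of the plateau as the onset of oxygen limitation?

Predict an exponential rise ending in a sharp corner, and read oxygen limitation from the start of the plateau as usual. Set its height at kLa × C*, using the oxygen saturation concentration of your medium.

A shoulder lasting hours is expected when the feed contains only a few percent oxygen. There, closures and rising respiration remove an appreciable share of the headspace supply, which probably helps round the curve. Your flasks receive air, so that share is usually negligible and C* stays nearly constant. Go ahead with your standard analysis.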